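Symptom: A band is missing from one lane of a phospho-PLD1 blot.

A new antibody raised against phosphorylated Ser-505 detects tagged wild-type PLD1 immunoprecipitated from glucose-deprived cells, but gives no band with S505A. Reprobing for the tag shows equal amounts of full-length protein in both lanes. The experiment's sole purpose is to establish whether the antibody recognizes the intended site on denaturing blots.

Accept S505A as the negative control. Alanine here is a concern in functional experiments, because it reportedly abolishes basal lipase activity. Those experiments call for S505Q, which retains it, or for comparing both replacements at rest when a site is untested. Your readout is antibody binding to denatured protein, which requires no catalysis, and the tag confirms that the protein is present. The missing band therefore supports site specificity, and no new mutant is needed. Finish with the usual phosphatase treatment of wild type to confirm that binding requires phosphate.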